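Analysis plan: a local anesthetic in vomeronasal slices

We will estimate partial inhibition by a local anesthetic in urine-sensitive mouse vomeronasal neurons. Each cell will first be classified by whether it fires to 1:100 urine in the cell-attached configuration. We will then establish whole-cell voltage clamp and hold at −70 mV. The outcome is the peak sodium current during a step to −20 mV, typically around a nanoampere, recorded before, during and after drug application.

**Choice of stimulus.** Urine would be inadequate if our outcome were fractional block of the current it evokes, because that current amounts to a few picoamperes and a partial change is comparable to noise. Such work calls for finding the uncommon apical cells that give around 500 pA to 10 nM estradiol disulfate (E1050). Our outcome, however, is evoked by a voltage step, and a 20% reduction will be about 200 pA. Urine serves only to classify cells, so we will retain it and do no steroid screening.

**Primary calculation.** We will subtract leak and capacitive currents, average the peaks within each condition, and compute 1 − I(drug)/I(control) for every neuron. Holding potential and step frequency will stay constant, since local anesthetic block depends on both.

**Quality control.** Repeated steps in vehicle will establish rundown. We will compensate series resistance and exclude cells with poor voltage control, a series resistance change above 20%, or no recovery on washout.

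**Reporting.** We will give mean inhibition with a confidence interval that accounts for cells sharing an animal.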